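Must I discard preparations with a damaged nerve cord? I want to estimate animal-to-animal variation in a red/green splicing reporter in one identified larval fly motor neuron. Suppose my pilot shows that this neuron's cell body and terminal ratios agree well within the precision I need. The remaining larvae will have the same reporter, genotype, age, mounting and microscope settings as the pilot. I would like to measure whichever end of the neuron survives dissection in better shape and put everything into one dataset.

A soluble two-color reporter does not necessarily give one ratio throughout a neuron, which is why pooling sites depends on showing that they agree. In larval motor neurons, reporters for mutually exclusive cacophony exons lean further toward the dominant exon at terminals than in cell bodies. Mixing sites with such a reporter would add spread that you could mistake for variation among animals. The shift is not universal, though, and the reporter for that gene's skippable exon 34 does not show it.

Your pilot is exactly the check that settles this. It establishes agreement for your reporter, in your neuron, at your settings and to the precision your question requires. Since the remaining animals will match those conditions, you can use either site.

1. Load the pilot's acquisition settings, and keep the same staging and mounting procedure.

2. In each larva, confirm the neuron's identity and pick the site that is intact and unobstructed. Make that choice on tissue quality, before you calculate a ratio.

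3. Acquire both channels and confirm that neither is saturated.

4. Outline the cell body or boutons as you did in the pilot, avoiding any fluorescent aggregates. Use the same outline for both colors.

5. Subtract local background from each channel and calculate the ratio, always with the same color in the numerator.

6. Enter one value per larva. If both sites are usable, average them so that the animal is counted once.

7. Record the site next to each value, and describe the pilot agreement in your methods so that readers can see why you pooled.

8. Calculate the mean and spread across larvae from the combined set.

A fresh check would be called for with a different reporter, neuron type or imaging setup, but you are changing none of these. Keep the preparations with damaged cords, measure their intact terminals, and pool them with the rest.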